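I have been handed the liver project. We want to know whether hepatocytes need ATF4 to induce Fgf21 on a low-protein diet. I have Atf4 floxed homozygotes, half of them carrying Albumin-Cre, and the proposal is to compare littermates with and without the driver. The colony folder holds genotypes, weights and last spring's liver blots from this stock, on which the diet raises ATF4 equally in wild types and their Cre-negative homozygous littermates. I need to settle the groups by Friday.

I should go ahead with the proposed comparison, using Cre-negative homozygotes as controls.

I would hesitate if the insertion might be silencing the gene by itself. That has been reported for the Atf4 allele MGI:4360510, whose loxP cassette disrupts the first splice donor, leaving homozygotes deficient without Cre. The evidence is limited, but with such an allele I could be comparing two knockouts and concluding that ATF4 does nothing. Genotyping would not warn me. For an untested stock, I would sequence the insertion junctions and compare induced protein with that of true wild types.

Last spring's blots already supply the comparison that matters. They come from our stock, in my tissue, under my stimulus, and the floxed animals make as much ATF4 as the wild types. A null could not do that, so I have no reason to repeat the workup.

My plan has five steps.

1. I will cross Cre-positive homozygotes with Cre-negative homozygotes so that both groups arise in the same litters.
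2. I will randomize each genotype to normal or low-protein food, balancing sex and age and using several cages per diet.
3. I will collect liver and plasma at the same time of day, with coded labels.
4. I will confirm recombination in liver DNA and loss of induced ATF4 protein in Cre-positive animals. A faint band may remain, since liver contains cells other than hepatocytes.
5. I will measure Fgf21 RNA and circulating FGF21, then test the interaction between genotype and diet, allowing for litter and cage.

If deletion is efficient and the dietary response shrinks, I can read that as a contribution from hepatocyte ATF4. I will request the four groups on Friday.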